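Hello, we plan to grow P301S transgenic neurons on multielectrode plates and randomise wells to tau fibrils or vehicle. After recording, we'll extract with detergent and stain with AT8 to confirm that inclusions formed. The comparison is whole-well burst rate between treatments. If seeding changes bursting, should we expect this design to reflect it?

Extraction before staining catches my eye, because it removes loosely held material and makes it seem absent. In seeded P301S neurons it can hide early tau pathology, letting affected neighbours pass as controls. Labs report mixed results, so anyone sorting cells that way should check unextracted staining and unseeded cultures.

For that loss to dilute a functional difference, though, the stain must decide who counts as a control. Your groups are set by what goes into each well, and recording ends before detergent arrives. Diffuse tau may well wash away without changing a single burst rate or assignment.

Expect a fair estimate of seeding's effect, whatever its size, and extract as planned.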